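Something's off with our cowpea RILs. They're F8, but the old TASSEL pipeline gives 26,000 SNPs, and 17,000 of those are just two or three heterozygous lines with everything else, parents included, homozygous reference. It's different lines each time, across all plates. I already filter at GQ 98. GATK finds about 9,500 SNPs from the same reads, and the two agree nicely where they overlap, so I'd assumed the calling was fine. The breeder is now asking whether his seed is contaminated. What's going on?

Those 17,000 are almost certainly monomorphic sites where TASSEL is calling sequencing errors as heterozygotes, and they give no reason to suspect the seed. Outcrossing or mixed seed would make the same lines stand out at many markers. Residual heterozygosity, around 1% at F8, would fall in blocks at sites where the parents differ. Yours are scattered across lines and involve alleles that neither parent has.

The old pipeline tends to overcall heterozygotes, probably because it uses tag counts without base qualities, so a couple of reads sharing an error can look like a second allele. Its GQ comes from those same counts and isn't comparable with GATK's, so false calls can pass even at 98. The excess falls mainly at sites GATK never reports, so their agreement only vouches for the shared sites. Removing the 17,000 leaves 9,000, very close to GATK's total.

To confirm, pull the allele depths for a few dozen suspect calls. I'd expect one to three alternative reads among many reference reads, rather than an even split. Any with unusually high depth or clustered variants are more likely misaligned paralogues, which should go too.

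I'd use the GATK set, keeping sites where the parents are opposite homozygotes, minor allele frequency is at least 0.2, heterozygosity is under 10% and missing data are under about 20%. Relax the frequency to 0.1 if distorted regions leave gaps. If your downstream scripts need TASSEL, the same filters will clean that set, and the frequency filter alone will do most of the work if parental coverage is thin. Filter before imputing or mapping.

To compare callers or GQ cutoffs, split each full output by allele frequency. Count rare-allele calls at otherwise monomorphic sites as likely errors, and separately check heterozygosity at segregating sites against the expected 1%. GATK can also overcall heterozygotes in inbred lines.

For the breeder, count heterozygous calls and non-parental alleles per line in the GATK calls before applying the site filters, since they would hide foreign alleles. Regrow and retest any clear outlier from a few individual seeds. If none stands out, you can tell him that the lines look clean and the extra SNPs came from the software.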